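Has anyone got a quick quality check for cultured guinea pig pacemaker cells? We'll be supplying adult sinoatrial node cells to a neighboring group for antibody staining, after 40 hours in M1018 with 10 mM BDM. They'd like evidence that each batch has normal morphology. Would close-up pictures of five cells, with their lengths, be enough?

Five chosen cells can flatter a poor batch. Mouse sinoatrial cells can shorten and round up in BDM while a handful still look fresh. Labs report mixed results, so find out how your guinea pig cells behave. Culture part of a batch in BDM and part in 20 µM (S)-nitro-blebbistatin, the first alternative to try. At 0 and 40 hours, score everything in random, wide fields for midline length and percentage elongated, counting round cells in the total. Use whichever drug preserves them better, and send those numbers with each batch.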